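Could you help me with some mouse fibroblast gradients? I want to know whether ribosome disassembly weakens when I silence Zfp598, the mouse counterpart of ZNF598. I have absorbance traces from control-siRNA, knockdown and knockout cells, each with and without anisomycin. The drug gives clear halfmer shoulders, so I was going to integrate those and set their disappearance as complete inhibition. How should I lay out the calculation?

I would change the readout first. In human cells, anisomycin still produces halfmers when ZNF598 is deleted, possibly from initiation complexes waiting on the mRNA. Expecting them to vanish could make an excellent knockdown look poor. What deletion suppresses is the movement of polysomes into both 60S and 80S.

Express those three regions as fractions of total ribosomal absorbance, and tabulate halfmers apart. Subtract each unstressed fraction from its anisomycin-treated partner to get Δ. For each region, calculate inhibition as 100 × (Δcontrol − Δknockdown)/(Δcontrol − Δknockout). Average the regions where control and knockout differ well beyond noise, and get error bars from independent cultures.

This score is provisional and rests on one human line, so test the pattern in your fibroblasts. Under anisomycin, your knockout should keep more polysomes and gain less 60S and 80S than the control. If separation is weak, run a time course near 500 nM. Also compare the unstressed traces, since reduced ribosome loading can imitate inhibition, and confirm that the siRNA has no effect in the knockout.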